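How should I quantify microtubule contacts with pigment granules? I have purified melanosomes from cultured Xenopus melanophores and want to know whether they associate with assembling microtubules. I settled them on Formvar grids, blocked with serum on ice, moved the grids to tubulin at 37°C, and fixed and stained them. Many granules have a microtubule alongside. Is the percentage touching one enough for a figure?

That percentage may be inflated. Formvar blocked only in the cold can hold microtubules at 37°C, leaving some beside granules by chance. The main fix is to block again at the assay temperature. Warming may uncover sticky sites, which prewarming in plain buffer would leave open. I would repeat the experiment as follows.

1. Adsorb the melanosomes on ice for 10–15 minutes.
2. Still on ice, block for 10 minutes in 10% normal goat serum in 20 mM Tris-buffered saline, pH 7.5, with 1:100 protease inhibitors. Follow with 3 minutes in 5% bovine serum albumin in that saline.
3. Rinse in cold 80 mM PIPES, pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA.
4. **Repeat the serum block, with inhibitors, for 15 minutes at 37°C.** Rinse briefly.
5. Float the grids on cold tubulin rich in microtubule-associated proteins (2 mg/mL, with 1 mM GTP and 5% glycerol), and move them to a humid chamber at 37°C.
6. After about 5 minutes, fix in 1% glutaraldehyde for 5 minutes at room temperature, rinse, and negatively stain.

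Support for the warm block is mainly qualitative and comes from one assay system, so test it before scoring. Count microtubules in random fields of granule-free grids that are unblocked, cold-blocked, or blocked at both temperatures. Unblocked grids confirm polymerization. Those blocked at both temperatures should be nearly clear, and otherwise you should extend the warm block and retest.

For the figure, show the melanosome contact fraction beside that of size-matched latex beads blocked the same way, since some background always remains. Image tubulin alone to set a size cutoff excluding lookalike particles, and granules with GTP alone to check for damage. Contact above the bead level supports association, although it cannot tell capture from nucleation.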